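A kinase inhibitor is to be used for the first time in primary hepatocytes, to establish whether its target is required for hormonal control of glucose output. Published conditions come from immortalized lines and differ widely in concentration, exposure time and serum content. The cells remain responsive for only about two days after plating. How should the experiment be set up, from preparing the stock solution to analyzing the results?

Establish the dose in the hepatocytes themselves, then test glucose output at the lowest concentration that inhibits the target.

1. Prepare a 10 mM stock in dry DMSO, solubility permitting, and freeze single-use aliquots. Keep DMSO at 0.1% throughout.
2. Plate on collagen, allow about four hours for attachment, and culture overnight without serum or insulin. Assay the next morning.
3. With the first preparation, test half-log doses spanning the published range. Pretreat for 30 to 60 minutes without serum, which can bind drug. Measure substrate phosphorylation early and at the assay endpoint, since hepatocytes may clear the compound, and check viability.
4. With subsequent preparations, wash into glucose-free, phenol red-free medium containing 20 mM lactate and 2 mM pyruvate. Compare vehicle and inhibitor in triplicate under basal conditions, with 10 nM glucagon and, if relevant, with glucagon plus 10 nM insulin.
5. Measure glucose after four to six hours and normalize to protein. Include substrate-free wells to estimate glycogen's contribution.
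6. Repeat in at least three or four independent preparations, testing the hormone-by-inhibitor interaction with preparation as a blocking factor.

A lost hormone response in healthy cells supports a requirement, and should be confirmed with an unrelated inhibitor or knockdown in vivo before isolation. Check ATP as well, because energy depletion lowers gluconeogenesis well before cells die.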